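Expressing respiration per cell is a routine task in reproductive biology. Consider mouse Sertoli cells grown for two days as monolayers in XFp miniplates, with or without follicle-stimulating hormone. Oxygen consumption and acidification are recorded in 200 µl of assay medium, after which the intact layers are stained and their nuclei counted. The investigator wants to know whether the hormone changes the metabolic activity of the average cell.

Divide each background-corrected rate by the number of cells in the whole well. First average the stable baseline readings. If only part of the well was imaged, scale the nuclear count to the full growth area. Then calculate rate per 10,000 cells = measured rate × 10,000 / cells per well. Average the replicate wells and compare treatments across independent cultures.

The choice of denominator depends on where the cells are during a reading. The XFp lowers a probe to form a temporary chamber of about 2 µl over the well floor. When cells remain evenly suspended, as free-swimming sperm can, that chamber captures only 1% of a 200 µl well. Their rates must be divided by the post-run concentration times 2 µl, or the result will be about 100 times too small.

An intact Sertoli monolayer lies on the floor, so the medium above the chamber holds essentially none of the counted cells. The ratio of chamber volume to well volume has no place in this calculation, and the usual count gives the appropriate comparison.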